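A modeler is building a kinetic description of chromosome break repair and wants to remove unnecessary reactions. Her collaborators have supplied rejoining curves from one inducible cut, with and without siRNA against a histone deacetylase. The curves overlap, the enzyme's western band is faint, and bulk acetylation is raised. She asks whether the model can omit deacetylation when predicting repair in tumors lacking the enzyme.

Most people would delete the reaction. But in simple binding, occupancy is C/(C + K), for free concentration C and dissociation constant K. Blots reflect overall supply, and while C exceeds K, occupancy stays above half. Falling supply may merely delay arrival.

So measure enzyme and histone-normalized acetylation beside the cut by chromatin immunoprecipitation throughout repair. Divide knockdown by control occupancy, using IgG-subtracted percent input, wherever controls clearly exceed background. Omit the reaction only if occupancy stays near background and acetylation stays elevated. Otherwise, its necessity remains unresolved.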